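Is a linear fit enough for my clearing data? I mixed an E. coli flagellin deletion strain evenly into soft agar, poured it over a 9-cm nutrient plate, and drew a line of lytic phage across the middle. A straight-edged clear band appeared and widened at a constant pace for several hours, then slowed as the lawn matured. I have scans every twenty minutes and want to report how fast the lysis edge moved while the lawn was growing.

Yes, fit a line over the interval of constant widening.

Straight edges on a small plate can mislead when a chemotactic population is migrating past phage. In that setting, attractant left in the killed region guides swimmers inward, and an opening that seemed permanent may close farther out. Your strain lacks flagellin and cannot swim up a gradient, and it was distributed throughout the agar from the start. There are no migrating flanks to turn. Your band spreads as an ordinary plaque does, through phage diffusion and repeated infection of stationary cells.

Measure its width perpendicular to the streak at several fixed positions, away from the ends, using the same edge criterion in every scan. Average those widths for each time, regress against time, and halve the slope because two edges contribute. Inspect the residuals and leave out the initial lag and the late slowdown. Use independent plates to estimate uncertainty, and report the fitting window, temperature, agar concentration and starting cell density. Your present dish is large enough.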